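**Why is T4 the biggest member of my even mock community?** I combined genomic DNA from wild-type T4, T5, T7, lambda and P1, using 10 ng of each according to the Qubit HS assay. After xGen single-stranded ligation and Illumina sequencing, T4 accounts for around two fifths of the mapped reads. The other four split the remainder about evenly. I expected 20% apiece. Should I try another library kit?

Keep the kit for now, because your pool probably contains about three times as much T4 as you intended. T4 has glucose attached to its hydroxymethylated cytosines, and Qubit appears to under-read such DNA. People often expect it to be lost during preparation, but that severe loss occurs with multiple displacement amplification. Single-stranded ligation retains it reasonably well.

Weight each Qubit mass by 3 for T4 and 1 for the others, then divide by the sum. That gives T4 30/70, or 43%, and each remaining phage about 14%, which is close to what you describe.

To confirm this, free the stocks of RNA and nucleotides and measure them by both A260 and Qubit. Divide T4's absorbance-to-Qubit concentration ratio by the typical ratio of the other four, and use the result in place of 3. This is worth doing because the default has little replication behind it, and dye interference is an inference.

Next time, pool the clean stocks by absorbance and apply no correction, although T4 may then fall somewhat short. Switching to tagmentation could make the shares look more even merely by losing T4 and hiding the pooling error.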